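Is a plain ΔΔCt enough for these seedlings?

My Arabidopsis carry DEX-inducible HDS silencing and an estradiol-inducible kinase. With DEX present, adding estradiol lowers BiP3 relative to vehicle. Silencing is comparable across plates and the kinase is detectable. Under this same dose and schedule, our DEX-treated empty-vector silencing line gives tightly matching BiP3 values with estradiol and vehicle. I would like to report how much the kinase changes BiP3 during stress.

Dismissing the drop as an estradiol artifact would be a mistake here. Estradiol can dampen MEcPP-triggered BiP3 induction by itself, which undermines single-line comparisons when its effect on stressed control plants is present or unknown. Your stressed empty-vector line already shows that neither estradiol nor XVE activation appreciably moves BiP3 under your conditions.

Go ahead with ΔΔCt. Calculate Ct(BiP3) − Ct(reference) per biological replicate, subtract the DEX-plus-vehicle mean from the DEX-plus-estradiol mean, and report 2^(−ΔΔCt) with its confidence interval as the effect of inducing the kinase.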